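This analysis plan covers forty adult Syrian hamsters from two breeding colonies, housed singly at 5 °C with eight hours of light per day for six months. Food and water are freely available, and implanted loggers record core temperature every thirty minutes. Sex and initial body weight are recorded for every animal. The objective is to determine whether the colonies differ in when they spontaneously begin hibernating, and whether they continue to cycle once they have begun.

Animals will remain on unrestricted food, and onset will be analyzed as a time-to-event outcome.

Plentiful food becomes an obstacle when an experiment simply needs hibernating hamsters quickly. Onset then takes around three months, whereas a stepped reduction in rations after three weeks of cold can bring it to about one. Here, spontaneous onset is itself the outcome, and six months allows time to observe it. Restriction would replace the quantity of interest with a response to imposed shortage.

Time will run from transfer into the cold to the first deep torpor bout, using a temperature threshold fixed before the records are examined. Animals that never enter torpor will be censored at the end of observation. We will plot Kaplan–Meier curves by colony and fit a Cox model including colony, sex and initial weight, checking the proportional hazards assumption.

Continued cycling will be reported separately, counting only bouts that end in spontaneous rewarming. Torpid animals will receive daily breathing checks, and all deaths and welfare removals will be reported by colony.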